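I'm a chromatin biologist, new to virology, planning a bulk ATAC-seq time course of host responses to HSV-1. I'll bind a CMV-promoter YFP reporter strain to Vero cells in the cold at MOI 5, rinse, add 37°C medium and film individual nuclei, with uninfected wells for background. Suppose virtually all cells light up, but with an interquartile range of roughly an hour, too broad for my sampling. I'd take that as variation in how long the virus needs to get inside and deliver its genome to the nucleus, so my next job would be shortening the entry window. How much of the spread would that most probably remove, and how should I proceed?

Cold binding followed by warming is designed to synchronize entry, and you have already rinsed away the free virus that would supply late arrivals. Bound HSV-1 penetrates Vero cells fairly quickly, largely within tens of minutes. Your clock, though, stops only after capsid transport, genome release, transcription, translation and enough YFP maturation to cross a detection threshold. Reading its spread as delivery time requires those later steps to be nearly uniform among cells.

I doubt they are. Incoming genomes meet a contest between activation and silencing that depends on cell state, and the CMV promoter is subject to that too. At MOI 5, cells also receive different doses, and only a few genomes may become active in each. Cells with more active templates should cross the threshold sooner even with simultaneous entry. Uninfected wells settle the background, and near-universal fluorescence makes secondary infection an unlikely explanation for so narrow a spread, but neither tells you which step varies.

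Independent delays add as variances, which limits the payoff. If penetration had an interquartile range of 20 minutes within your 60, eliminating it would leave roughly 57. A shorter window would also leave nuclear transport untouched, and by cutting the effective dose it could even broaden onset.

So I expect shortening entry to remove little of the spread, probably just a few minutes. I am fairly confident that most arises after penetration, though less sure which step dominates. Before investing in optimization, film one comparison with and without a brief acidic citrate wash about 15 minutes after warming, checking that the fraction of positive cells stays similar. Unless that clearly tightens onset, keep your present infection protocol and sort cells into narrow YFP intensity gates at each harvest for ATAC-seq, treating those gates as approximate expression stages. Harvests before YFP appears will remain population averages.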